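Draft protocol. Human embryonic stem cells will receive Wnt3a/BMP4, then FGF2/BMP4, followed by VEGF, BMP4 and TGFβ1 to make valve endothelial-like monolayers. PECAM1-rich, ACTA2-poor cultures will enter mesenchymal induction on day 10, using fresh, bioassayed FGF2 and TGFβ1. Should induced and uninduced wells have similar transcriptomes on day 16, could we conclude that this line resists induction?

Comments. Inactive cytokines are unlikely, since yours will be bioassayed. However, an entry test is being trusted to guarantee later behaviour, and such tests miss whatever fails downstream. B cells can likewise signal within minutes of receiving IL-13, yet fail to make the expected surface protein next day.

Your stain is the early signal, and a lasting endothelial control is the outcome. Matching transcriptomes could mean that both groups converted.

In hiPSC cultures, this cocktail can give clean day-10 cells that drift by day 16, probably through BMP4 and TGFβ1. Findings and timing differ among labs, and for embryonic cells this remains a suspicion to test.

1. Alongside your recipe, specify cells from day 4 in E6 with only 100 ng/mL VEGF.
2. Maintain that dose in their controls through day 16.
3. Compare both endpoint groups with day-10 cells.
4. Judge resistance only where controls retain PECAM1 and nuclear NFATC1 and cluster with the starting cells.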